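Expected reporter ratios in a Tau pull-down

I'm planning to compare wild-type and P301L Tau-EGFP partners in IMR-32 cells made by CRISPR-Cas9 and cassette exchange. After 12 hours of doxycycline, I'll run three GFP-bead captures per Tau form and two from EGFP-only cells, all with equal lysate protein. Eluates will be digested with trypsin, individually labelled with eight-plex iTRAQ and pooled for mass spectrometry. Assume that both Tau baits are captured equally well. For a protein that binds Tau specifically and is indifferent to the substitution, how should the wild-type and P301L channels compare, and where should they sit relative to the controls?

Let's draw eight channels: three wild-type, three P301L and two EGFP-only. Each reporter tells us how much of a peptide came from that eluate. In all eight we have some background from the beads and EGFP, and in the six Tau channels we add specifically bound protein. With equal bait capture, equal binding and comparable supply of the partner, that added amount is the same for both forms.

Could we have the identities wrong? A clone might carry the wrong cassette, or tubes might be swapped during labelling. For this protein, though, exchanging wild-type and P301L would change nothing, because we would be exchanging equal values. Only a mix-up with a control would disturb the pattern, and we would see it immediately in the Tau peptides. Nothing here suggests such an error, and sequencing the inserts covers construct identity for the partners that do differ.

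We should also ask whether the measurement could flatten the contrast. Co-isolated background peptides contribute reporter ions to every channel, and isotopic impurities leak a little signal between neighbours. Both can lift the controls, so a true tenfold enrichment might read as, very roughly, three- to sixfold. To erase it, interference would have to swamp the partner's own peptides, which is unlikely for a well-detected binder. Neither effect should appreciably separate the two Tau groups. We just need to avoid forcing all eight channels to the same total, since the controls really do contain less captured protein.

So we expect the wild-type and P301L channels to agree, with a ratio near 1:1, or zero in log2, and all six to sit clearly above the two EGFP-only channels by a similar factor. The controls will be low but probably not zero, and the size of the gap will depend on the partner's binding and background.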